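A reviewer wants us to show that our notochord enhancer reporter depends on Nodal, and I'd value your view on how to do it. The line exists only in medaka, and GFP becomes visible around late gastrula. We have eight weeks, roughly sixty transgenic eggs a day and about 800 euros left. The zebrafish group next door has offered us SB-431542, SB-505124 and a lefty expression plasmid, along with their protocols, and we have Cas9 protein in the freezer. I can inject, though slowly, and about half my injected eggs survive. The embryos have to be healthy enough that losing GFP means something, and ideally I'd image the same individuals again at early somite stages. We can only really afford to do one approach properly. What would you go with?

I'd use SB-505124. It needs no injections and is more potent than SB-431542, while lefty plasmid and Cas9 give mosaics.

Start at blastula (stage 10 to 11) even if the zebrafish protocol says cleavage, since earlier dosing can make medaka disintegrate. Spend two weeks piloting 1, 3, 7.5, 15 and 30 µM against matched DMSO. Left in, 7.5 µM can already cause severe defects, so you may need less. Wash out at late gastrula, image, and keep embryos in individual wells for somite imaging.

Then run two doses that leave embryos intact, with 20 per group on three days, using fixed imaging settings and matching by stage.

Spend the money on in situs for lefty, to confirm inhibition, and brachyury, because losing the notochord itself would also remove GFP. Reduced GFP in surviving notochord is your convincing result. If the tissue disappears, dose lower or later. Claim Nodal dependence only, as direct regulation needs binding site mutations.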